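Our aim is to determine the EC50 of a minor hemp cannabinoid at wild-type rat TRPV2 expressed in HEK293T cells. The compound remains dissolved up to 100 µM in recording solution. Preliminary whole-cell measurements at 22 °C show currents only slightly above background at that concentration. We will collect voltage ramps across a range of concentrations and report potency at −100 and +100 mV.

The size and speed of rat TRPV2 responses to weak agonists are separate problems. Heat priming enlarges the current, but at room temperature it can remain far from steady state after minutes, biasing any fit to timed applications. Warming without priming gives little signal.

Each cell, one per coverslip, will therefore receive a single agonist-free ramp to about 60 °C at 5 °C/s while held at −70 mV. All subsequent measurements will be made at a constant 42 °C. Inclusion requires steep activation near 55 °C, a stable warm baseline, and plateaus at 10, 30, 60 and 100 µM.

After subtracting that baseline, we will fit each voltage to I = Imax/[1 + (EC50/c)^h], for concentration c and Hill coefficient h. Identically heated vehicle and untransfected controls will track drift and leak.

Because these conditions have limited validation, pilot cells will confirm settling and guide additional concentrations. Estimates will be described as apparent values for heat-primed channels at 42 °C, or as unresolved if the curve still climbs steeply at 100 µM.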